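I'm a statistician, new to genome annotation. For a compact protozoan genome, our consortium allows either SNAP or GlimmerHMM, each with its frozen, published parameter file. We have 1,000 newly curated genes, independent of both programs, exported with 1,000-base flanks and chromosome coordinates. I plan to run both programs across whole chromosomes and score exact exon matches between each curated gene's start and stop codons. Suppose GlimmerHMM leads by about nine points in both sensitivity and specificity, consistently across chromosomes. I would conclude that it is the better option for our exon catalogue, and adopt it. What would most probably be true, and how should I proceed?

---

I'd start with whether anything in the setup could manufacture a nine point lead. The flanks are a candidate, because in a compact genome 1,000 bases often reach into neighbouring genes, and correct predictions there could be counted as false positives. However, you score only between each curated start and stop codon, so those neighbours drop out. Running whole chromosomes also avoids artificial sequence ends and matches how you will use the programs.

The parameter files carry their own training history, and one may suit your organism much better. That would undermine a claim about which algorithm is intrinsically superior, but your choice is between two frozen packages, so a better suited file is a legitimate advantage. Newly curated genes independent of both programs make it unlikely that either is being rewarded for reproducing its training data or its own earlier calls.

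Exact matching is sensitive to file conversion, particularly coordinate offsets and whether the stop codon belongs to the final exon. Nothing you describe suggests a mismatch, and handling it is a routine part of writing the scorer. Chance is also an unconvincing explanation. Exons within a gene are correlated, but a paired difference this large over 1,000 genes, repeated across chromosomes, should comfortably survive that clustering. A lead on both measures also argues against one program simply calling more exons. In this field, specificity usually means what you would call precision, and yours describes curated gene spans, so it won't measure spurious calls between genes.

Most probably, GlimmerHMM with its published parameters really is the more accurate option for coding exons in this genome, and I would be quite confident of that given the result you describe. Run the comparison as planned, using one coordinate convention throughout, and adopt GlimmerHMM if that lead appears.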